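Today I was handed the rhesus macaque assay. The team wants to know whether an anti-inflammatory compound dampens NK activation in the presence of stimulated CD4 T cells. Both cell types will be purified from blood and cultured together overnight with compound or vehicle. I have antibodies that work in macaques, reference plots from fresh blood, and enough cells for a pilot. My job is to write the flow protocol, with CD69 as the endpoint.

Ordinarily I would begin by dropping everything positive for CD3 or CD4, but that assumes NK cells stay negative. Human NK cells can collect CD3 from activated T cells and look CD4-dim. If macaque cells do likewise, I would throw away real NK cells, probably the contacted ones, and perhaps unequally between compound and vehicle.

So I will fix their identity while they are still separate. Once purity is confirmed, I will try 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and washing, and use less if viability suffers. After harvesting with EDTA, I will take live dye-positive singlets as my denominator everywhere. Wells of unlabelled T cells should contribute almost nothing to it.

I cannot assume that sparse human evidence carries over, so the pilot must measure the error. If the old gate rejects a fraction f of labelled cells, its error is f × [P(retained) − P(excluded)], where P is the percentage positive for CD69. A negative value means it understates activation. I will calculate this for each animal and treatment.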